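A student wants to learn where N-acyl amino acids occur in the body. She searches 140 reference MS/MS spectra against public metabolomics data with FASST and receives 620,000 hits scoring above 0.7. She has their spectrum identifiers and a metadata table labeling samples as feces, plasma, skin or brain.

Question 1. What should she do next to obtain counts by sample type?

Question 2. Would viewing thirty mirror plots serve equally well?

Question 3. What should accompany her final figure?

Answer 1. She should recalculate every hit's cosine from the raw spectrum and attach metadata only afterward. That means downloading each scan, setting aside unavailable ones, and pairing query and hit peaks one-to-one within 0.02 Da for high-resolution data. With consistently scaled intensities a and b, the score is Σ(aᵢbᵢ)/√(Σa² × Σb²), summing paired peaks on top and all peaks underneath. Reasonable starting requirements are a score above 0.7 and three or more matched ions.

Answer 2. It would not. The index holds simplified spectra, probably omitting peaks that would argue against a match. When a few common fragments dominate, as in many lipids, counts can be inflated as much as roughly tenfold. Viewing thirty plots leaves nearly all those errors in the table. How widely that magnitude applies is uncertain, so she must measure her own loss.

Answer 3. She should give each query's surviving fraction, because uneven losses rule out one correction factor. She should also show patterns before and after rescoring, specify whether she counted spectra or samples, and call the matches putative.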